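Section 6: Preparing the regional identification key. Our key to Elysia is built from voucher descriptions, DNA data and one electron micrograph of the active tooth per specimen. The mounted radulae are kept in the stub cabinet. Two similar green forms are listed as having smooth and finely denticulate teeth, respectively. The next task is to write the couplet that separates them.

Survey both radular limbs before writing this couplet, because one animal could match both leads.

1. Image every fully formed, accessible tooth by scanning electron microscopy. Old descending teeth can bear denticles that the active tooth lacks.
2. Record each position as denticulate, smooth or unscorable, so that mixtures stay visible.
3. Repeat in several adults of each form, because nobody knows how common mixtures are.
4. If individuals carry both states, say so and build the couplet on other anatomy, checked against DNA. The edge alone would misidentify specimens.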